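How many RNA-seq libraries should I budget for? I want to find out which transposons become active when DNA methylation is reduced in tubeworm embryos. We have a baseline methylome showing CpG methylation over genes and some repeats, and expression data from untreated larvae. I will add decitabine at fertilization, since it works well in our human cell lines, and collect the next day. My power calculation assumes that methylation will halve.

Best answer: Your assumed halving comes from human cells. Cytidine analogs transfer unreliably to invertebrate embryos, even between relatives. Decitabine can block cleavage, 5-azacytidine can disrupt development without demethylating, and zebularine may remove only a few percent. Before budgeting, pilot several compounds against solvent controls, including zebularine (10–100 µM) and the non-nucleoside GSK-3484862 (5 µM), which works well in Nematostella but needs testing in annelids. Sequence methylation in at least three crosses. Detecting your observed loss, d, takes roughly 8(s/d)² + 2 crosses, where s is the standard deviation of paired differences. Start your library budget there.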